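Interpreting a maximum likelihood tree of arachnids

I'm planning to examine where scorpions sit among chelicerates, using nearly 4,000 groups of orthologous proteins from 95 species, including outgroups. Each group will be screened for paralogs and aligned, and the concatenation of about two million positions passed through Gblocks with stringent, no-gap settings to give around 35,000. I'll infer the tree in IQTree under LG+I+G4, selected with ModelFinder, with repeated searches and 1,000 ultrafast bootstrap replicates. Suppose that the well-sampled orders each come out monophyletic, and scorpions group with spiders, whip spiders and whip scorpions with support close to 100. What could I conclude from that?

I start by picturing one amino acid position on its way into this tree. It survives Gblocks only if it lies in a conserved, cleanly aligned stretch without gaps, so it probably belongs to a constrained, widely expressed protein. Trimming leaves its residues unchanged, and it still carries the history it had before.

Could losing 98% of its neighbours mislead me? The survivors are certainly a biased sample, but they are chosen for conservation and completeness, without reference to any tree. To manufacture this grouping, the filter would have to favour sites where scorpions and spiders share residues for reasons other than ancestry. Removing poorly aligned, rapidly changing sites generally reduces such false resemblance. The likelier cost is lost resolution on short branches, and 35,000 positions giving support near 100 suggests that enough signal remains at this node.

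I also wonder about the model. A buried position may tolerate only a few amino acids and revisit them repeatedly, which LG+I+G4 underestimates. That can draw long branches together with high bootstrap support. Among chelicerates, however, this chiefly threatens fast-evolving mites, ticks and pseudoscorpions. Scorpions and spiders have comparatively modest branches, and their grouping agrees with independent evidence from book lung structure and shared ancient gene duplications. An artefact is therefore an unlikely explanation, although recovering the orders is an easier test and would not establish that alone.

I could conclude that the data strongly support Arachnopulmonata, with scorpions closely related to the spiders, whip spiders and whip scorpions, and the heavy trimming gives me no good reason to withhold that reading. I would not extend the same confidence to other deep nodes, such as the position of horseshoe crabs, or exclude pseudoscorpions as the scorpions' immediate sister group on this analysis alone.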